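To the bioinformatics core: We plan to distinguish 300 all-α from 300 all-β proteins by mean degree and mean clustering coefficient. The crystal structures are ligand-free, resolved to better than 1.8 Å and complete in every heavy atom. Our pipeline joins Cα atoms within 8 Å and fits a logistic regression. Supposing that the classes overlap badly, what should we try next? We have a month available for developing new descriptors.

Poor coordinates would be the usual suspect, but complete structures at that resolution make them an unlikely one.

Look instead at the single distance that defines every link. When a rule admits nearly everything nearby, different local arrangements can yield similar networks, and statistics calculated afterwards have little contrast to work with. At 8 Å, helices and sheets probably both supply abundant triangles. You should expect overlap, and could spend your month restoring sequence-separation information that you don't need.

Keep the two averages and change the cutoff. They separate these classes near 5.5 Å, although the window is narrow and has collapsed by 5.0 Å. Scan 5.0–8.5 Å, finely between 5 and 6 Å, with sequence neighbours retained. Select on training proteins and test on held-out families.

For a wider working range, link only consecutive residues and chemically interacting ones: hydrogen-bond donors and acceptors within 3.8 Å, side-chain carbons of hydrophobic pairs within 5.0 Å, side-chain nitrogen and oxygen atoms of oppositely charged residues within 6.0 Å, and disulfide sulfurs within 2.2 Å. Tune the hydrogen-bond distance first.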